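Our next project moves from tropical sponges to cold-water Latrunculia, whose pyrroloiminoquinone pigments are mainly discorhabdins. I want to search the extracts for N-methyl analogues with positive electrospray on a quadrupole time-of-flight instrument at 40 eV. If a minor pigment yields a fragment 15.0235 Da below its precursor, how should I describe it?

Hold off calling it N-methylated. At those settings the related alkaloid makaluvamine I loses •CH₃ without having a methyl group, and so do ions provisionally identified as methyl-free discorhabdins I and E. Should your pigment share that behaviour, you would announce a nonexistent analogue. Run a methyl-free and an N-methyl standard from the discorhabdin class, and count the loss as support only if the methylated one alone shows it. Either way, require a precursor formula plus a reference-spectrum match, or NMR. Until then, report the mass and leave N-methylation open.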